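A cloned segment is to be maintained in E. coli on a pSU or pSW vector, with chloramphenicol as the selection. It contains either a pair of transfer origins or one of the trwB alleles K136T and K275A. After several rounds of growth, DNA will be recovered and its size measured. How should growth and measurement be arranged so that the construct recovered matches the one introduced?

The procedure follows from how the recovered DNA comes about.

First, a construct's length is the sum of two terms: total = insert + backbone. Checking the insert alone assumes that the second term is constant. In these constructs it can change, because host IS10 enters 53 bp upstream of the cat coding sequence and duplicates 9 bp of its target. An affected molecule has total = insert + backbone + 1.3 kb, with the insert as long as before.

Second, a miniprep pools molecules from many cells. If a fraction f carries IS10, a digest gives one insert band, a normal backbone from the fraction 1 − f, and a longer backbone from the fraction f. Only the backbone carries information about f.

Third, chloramphenicol pressure drives f upward. Whether the drug merely enriches insertions or also provokes them remains open, but both possibilities call for less drug. Insertion occurs at 40 µg/ml and at the routine 25 µg/ml, while at 10 µg/ml a susceptible plasmid can remain unchanged for about a week of daily passage.

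Fourth, selection starts on the first plate, and diluting the drug later does not remove an insertion. The low dose must therefore apply from the start.

Finally, the low dose does not ensure that f is zero. Among chromosomal pSW23 integrants, expect roughly two thirds to carry IS10 even then.

These points give the method.

1. Select at 10 µg/ml throughout, in both agar and broth.
2. Digest recovered plasmid next to the input DNA. For pSU19, look for the 2.3 kb backbone moving to roughly 3.5 kb.
3. Test each integrant by PCR spanning the cat promoter.
4. Sequence that region to identify any gain.
5. If IS10 appears, try returning to an unaffected clone first, and propagate it at 10 µg/ml.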